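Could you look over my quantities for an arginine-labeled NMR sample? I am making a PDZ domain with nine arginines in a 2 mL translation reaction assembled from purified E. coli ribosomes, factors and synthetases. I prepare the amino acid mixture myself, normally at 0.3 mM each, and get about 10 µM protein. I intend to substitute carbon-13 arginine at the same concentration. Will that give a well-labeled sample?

The labeled fraction of a protein reflects how much unlabeled arginine competes with the label during translation. Ordinary E. coli cells make their own, and a budget relying on feedback inhibition underestimates the dose. In those cultures, incorporation is sigmoidal, staying low up to about 40 mg/L and exceeding 85% at 80–120 mg/L, although results vary between labs.

Your reaction is built from purified components and has no pathway for making arginine. That threshold does not apply, so ordinary stoichiometry will do.

Nine arginines at 10 µM protein consume 90 µM, and your 300 µM supplies more than three times that. Leave unlabeled arginine out of the mixture, add 0.6 µmol of the labeled compound to the 2 mL reaction, and run it as usual. Enrichment should be close to that of the stock.

Confirm this by comparing the intact mass with that of unlabeled protein. Full labeling gives nine times the mass increment of one labeled arginine.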